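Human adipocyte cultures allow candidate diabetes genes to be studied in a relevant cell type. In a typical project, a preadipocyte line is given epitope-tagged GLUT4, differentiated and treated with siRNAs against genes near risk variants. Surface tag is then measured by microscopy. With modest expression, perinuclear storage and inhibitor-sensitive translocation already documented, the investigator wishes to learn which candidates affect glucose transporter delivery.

These properties do not show that the tag responds to gene depletion. A well-behaved reporter may overlook most effects on native GLUT4, so genuine regulators appear inactive. The evidence comes from one mouse cell construct, and each human line needs its own test.

Deplete about ten established regulators, such as RAB10 and STX16, to a similar extent in tagged and parental adipocytes. Stimulate for 20 minutes with zero, submaximal and maximal insulin. Measure the surface tag in the former and native surface GLUT4 in the latter. LM052 is a reasonable antibody for human cells, provided GLUT4 knockdown reduces its staining. Stain endogenous transferrin receptor in both lines.

Express each signal as a fraction of its non-targeting control, and regress tagged-line values on parental values for each cargo and dose. A usable reporter gives a slope near one, with scatter explained by replicate noise. A flat GLUT4 slope beside good receptor agreement implicates the reporter, whereas two flat slopes suggest transfection trouble or noise. Exclude no important candidate until it has been retested in parental cells.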